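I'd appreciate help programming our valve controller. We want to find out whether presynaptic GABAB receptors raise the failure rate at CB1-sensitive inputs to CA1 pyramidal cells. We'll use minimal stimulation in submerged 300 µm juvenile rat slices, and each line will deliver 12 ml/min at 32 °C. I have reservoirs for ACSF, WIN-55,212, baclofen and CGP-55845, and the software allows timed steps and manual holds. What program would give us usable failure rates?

Put a short WIN step near the start, followed by a manual hold. The conventional program ends with WIN on the assumption that it won't wash out, which means running the full sequence on inputs you may not want. With your slices, flow and temperature, a 2-minute pulse reduces sensitive IPSCs by about 40%, and roughly 5 minutes of ACSF restores them.

1. Include 10 µM NBQX and 50 µM APV in every reservoir. Measure the delay from valve to chamber so that you can align the analysis windows.

2. Clamp the cell at −65 mV, using an internal with 100 mM K-gluconate and 40 mM KCl. Place the stimulating electrode in the pyramidal layer, 10–20 µm from the soma, and deliver a just-suprathreshold stimulus every 10 seconds.

3. Run ACSF for a 5-minute baseline.

4. Open 1 µM WIN for exactly 2 minutes, once. Make this a fixed timer, so that nobody waits for the response to flatten.

5. Return to ACSF, without a CB1 antagonist, and enter the hold. Average the sweeps across the dip, including failures, and compare them with baseline blocks of equal duration. Continue with inputs whose dip exceeds that variation.

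6. Release the hold only when the mean amplitude is stably back at baseline. This matters most, because remaining suppression would distort your control failure rate. If the response is still low at 5 minutes, try more washing, and abandon the cell if it never recovers. Collect 5 minutes of recovered sweeps as the control.

7. Open 10 µM baclofen for 5 minutes and analyze minutes 3–5. Look for an outward current near 90 pA, which confirms postsynaptic GABAB activation.

8. Switch to 5 µM CGP-55845 for 5 minutes. A returning IPSC distinguishes inhibition from rundown.

Divide failures by stimuli within each window. The baclofen window holds only about a dozen sweeps, so base your conclusion on the paired changes from control across cells.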